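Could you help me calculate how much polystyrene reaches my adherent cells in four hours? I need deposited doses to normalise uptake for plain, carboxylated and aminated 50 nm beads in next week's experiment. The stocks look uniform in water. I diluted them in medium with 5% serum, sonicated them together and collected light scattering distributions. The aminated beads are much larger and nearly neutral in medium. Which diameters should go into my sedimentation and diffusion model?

Most people would enter the measured sizes directly, but your aminated value may describe avoidable clumps. Sonication can aggregate these beads while sparing the other two types, and near-neutrality alone need not cause immediate clustering.

This is not established for every system, so check yours. Split fresh dilutions into vortex-only and sonicated portions, and size them immediately against a medium blank. If only sonication enlarges the beads, dose with freshly vortexed suspensions and model their diameters. Measure again at four hours, because slower clustering could still change delivery.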